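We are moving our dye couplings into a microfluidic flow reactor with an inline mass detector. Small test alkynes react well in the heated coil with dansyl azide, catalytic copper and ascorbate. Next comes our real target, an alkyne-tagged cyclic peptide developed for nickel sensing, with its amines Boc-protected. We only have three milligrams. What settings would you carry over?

Premix the copper feed with equimolar 2,2′-bipyridine before injecting any peptide. Try 0.2 equivalents of complex and 0.4 of ascorbate, keeping the feeds oxygen-free and fully dissolved. A peptide that binds nickel may also sequester copper despite Boc protection, since its other donor groups remain exposed. Settings that suit your test alkynes could therefore return only starting material. The evidence is sparse and inconsistent between labs, so send through two tiny plugs, one lacking ligand, and compare the conjugate's ion signal before committing the rest.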